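A slow enzyme assay for oxidised glutathione looks, at a glance, like blood containing little of it. But samples washed with dichloromethane can read low against unwashed standards. Traces of solvent probably inhibit the enzyme.

Parasite PCR on cat faeces misleads in the same direction. Inhibitors survive DNA extraction and mask infections, so negative extracts need testing with added control DNA. In either assay, a low reading can reflect the target's surroundings.

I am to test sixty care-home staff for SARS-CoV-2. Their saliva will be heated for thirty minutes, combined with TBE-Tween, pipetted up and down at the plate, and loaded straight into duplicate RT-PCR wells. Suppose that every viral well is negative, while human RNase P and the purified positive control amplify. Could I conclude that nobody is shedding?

I would be trusting silence from an unpurified specimen, although contaminants can quench a reaction that works perfectly on clean material. My positive control is like the unwashed glutathione standard, since it escapes the interference. Resuspended saliva solids are probably my inhibitor, and I could wrongly clear an infected carer. RNase P cannot substitute for the added DNA in the faecal test, because it can amplify normally while viral detection fails.

So I could not conclude that. I will give the buffered tubes at least five undisturbed minutes and load only supernatant, without remixing between duplicates. Since experience differs between laboratories, I will compare both handlings on negative salivas spiked before heating. Settling does not rescue everything, so any suspicious negative gets a separately spiked aliquot, and suspected infection or a failed spike means extraction or a swab.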